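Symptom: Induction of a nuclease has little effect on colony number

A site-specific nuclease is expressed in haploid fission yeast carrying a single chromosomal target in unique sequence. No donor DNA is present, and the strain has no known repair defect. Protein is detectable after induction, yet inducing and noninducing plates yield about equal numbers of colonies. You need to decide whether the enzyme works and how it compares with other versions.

Look at the target's position before changing the enzyme. Near a dispensable chromosome end, nearly all cells can survive cutting. The tip is lost, and degradation proceeds inward, potentially for about 20 kb, to a repeat. Recombination with a copy in the same orientation relative to its telomere provides a new end. Longer induction achieves nothing, because the target has been deleted.

1. Check for essential genes between the target and the telomere. If there are none, search inward as far as the first essential gene for repeats shared with chromosome ends.
2. Measure cutting in the first hours by Southern blot or qPCR across the site, normalized to an uncut locus. Include active and inactive enzymes. Efficient cutting with normal plating disqualifies survival as the readout.
3. Before blaming weak cutting or target mutation, map several survivors by PCR at intervals reaching tens of kilobases inward, and sequence the junctions.
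4. For a killing assay, use an internal site such as lys1, with essential genes on both sides and no nearby flanking direct repeats. Confirm lethality. Calculate survival as induced divided by uninduced colony-forming units, and divide by the same ratio for a no-site control. Lower survival means higher activity.
5. If the target cannot move, insert a marker distal to it. Induce without selecting for the marker, recover colonies on noninducing medium, and replica-plate. Rank by the fraction losing the marker above uninduced background. Confirm loss by PCR to exclude silencing, and validate this ranking against directly measured cutting.
6. If several enzymes reach the assay's limit, shorten or weaken induction. A very active enzyme can cut most sites in under an hour.

The evidence for this rescue rests on one terminal locus on chromosome II. It is plausible at other ends of chromosomes I and II, which steps 2 and 3 can test. Do not assume it for chromosome III, recombination mutants or other species.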